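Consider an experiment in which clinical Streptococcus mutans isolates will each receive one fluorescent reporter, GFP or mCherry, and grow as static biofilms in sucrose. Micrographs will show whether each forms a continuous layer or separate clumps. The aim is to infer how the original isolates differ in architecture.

Each image reflects the isolate plus any effect of labeling. That second term can matter, since one isolate can form a lawn with a GFP construct and clumps with an mCherry construct. Comparing differently labeled isolates changes both terms together. To separate them, hold the isolate fixed: grow each labeled strain beside its unlabeled parent, confirm fluorescence, and image both by brightfield. A consistent difference reveals altered architecture, though not its cause. In that case, try the other reporter and recheck. Compare isolates using only strains that match their parents within replicate variation.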